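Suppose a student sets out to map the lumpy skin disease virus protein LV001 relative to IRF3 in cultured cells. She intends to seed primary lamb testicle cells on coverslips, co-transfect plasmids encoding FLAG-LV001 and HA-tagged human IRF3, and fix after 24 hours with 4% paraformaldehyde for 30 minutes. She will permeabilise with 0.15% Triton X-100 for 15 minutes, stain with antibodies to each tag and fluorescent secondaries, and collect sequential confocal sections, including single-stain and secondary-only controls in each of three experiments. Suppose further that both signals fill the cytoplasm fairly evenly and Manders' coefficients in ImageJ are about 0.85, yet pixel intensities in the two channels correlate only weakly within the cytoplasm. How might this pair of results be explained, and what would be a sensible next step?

The natural reading is that both proteins occupy the cytoplasm, with no evidence of specific association. Manders' coefficients measure how much of one signal lies where the other is present, so two diffuse proteins will score highly. Correlation asks whether their intensities rise and fall together, and with even staining, much of the remaining variation is independent noise.

Could tagging and overexpression have created this picture? They could spread LV001 beyond its usual sites, which would matter if she were claiming colocalisation during infection. However, resting IRF3 is normally diffuse and cytoplasmic, both tags are small, and the overlap is not being taken as evidence of binding. Untagged proteins filling the same space would give the same pair of numbers.

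A sensible next step is reciprocal co-immunoprecipitation, with an unrelated FLAG-tagged cytoplasmic protein as a negative control, because confocal resolution of roughly 200 nm cannot distinguish bound from free diffuse proteins. For now, the simple reading holds: the expressed proteins share a compartment, and binding is neither demonstrated nor excluded.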